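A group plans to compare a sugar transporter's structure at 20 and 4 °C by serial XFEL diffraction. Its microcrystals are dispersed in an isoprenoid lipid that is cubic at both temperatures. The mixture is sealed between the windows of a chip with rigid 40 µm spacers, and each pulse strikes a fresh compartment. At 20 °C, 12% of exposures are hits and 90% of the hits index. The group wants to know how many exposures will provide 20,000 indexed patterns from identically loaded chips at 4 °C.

The budget follows from the number of crystals that a pulse encounters.

1. Let n be the number of crystals per volume, A the effective area within which the beam can strike one, and L the path through the sample. The mean count per exposure is λ = nAL.

2. Randomly placed crystals follow Poisson statistics, so an exposure is empty with probability exp(−λ). The hit fraction is H = 1 − exp(−λ), and the warm data give λ = −ln(0.88), or 0.128.

3. Ask whether cooling changes L. It can in a freely extruded cubic phase, which may stiffen, come out wider and form lumps under the pulses instead of breaking away. There one measures the cold-to-warm diameter ratio r with the beam on and predicts hits as 1 − exp(−rλ). Here the sample is sealed at a thickness set by rigid spacers, and every pulse meets a fresh compartment. Stiffer lipid cannot lengthen the path, so r = 1.

4. The loading and beam are also unchanged, so n and A remain essentially the same. The expected cold hit fraction is still 12%.

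5. Exactly one crystal is present with probability λexp(−λ), or about 0.112. Dividing by H shows that about 94% of hits contain a single crystal. The observed 90% indexing is consistent with that, and there is no reason to expect more overlaps in the cold.

6. The indexed yield is therefore 0.12 × 0.90 = 0.108 per exposure. The target requires 20,000/0.108, or about 185,000 exposures. Dividing by the usable compartments per chip gives the number of chips.

Carrying the warm rates over is the right approach for this arrangement. The group should prepare its usual spare chips and check diffraction quality and hit rate on the first cold one, as it would for any new condition.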